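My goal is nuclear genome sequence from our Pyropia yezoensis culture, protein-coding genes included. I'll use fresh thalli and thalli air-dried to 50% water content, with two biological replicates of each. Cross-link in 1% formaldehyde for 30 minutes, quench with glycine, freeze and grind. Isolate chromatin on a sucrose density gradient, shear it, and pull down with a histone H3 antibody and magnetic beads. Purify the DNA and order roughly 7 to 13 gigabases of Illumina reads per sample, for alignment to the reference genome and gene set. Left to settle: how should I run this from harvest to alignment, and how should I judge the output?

Let's walk along the tubes and ask what else each step does. Drying changes transcription, and active genes have looser chromatin, so could we lose coding sequence at the pull-down? Transcribed genes generally retain nucleosomes, and fragments spanning neighboring nucleosomes bridge short bare stretches. We would need near-total H3 loss in most cells to erase a gene. With roughly 70 to 130-fold raw depth on a genome of about 100 Mb, even a severalfold dip is tolerable.

Formaldehyde preserves the contacts we need, but it also hinders shearing and leaves adducts. Thirty minutes is reasonable for walled thalli if we quench promptly and reverse thoroughly. Grinding releases sulfated polysaccharides that can inhibit library enzymes, but the gradient and bead washes should remove most of them. Those steps also deplete bacterial and organellar DNA, which lack nucleosomes. We just need beads blocked without carrier DNA, which would otherwise be sequenced.

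Finally, PCR can under-represent this alga's GC-rich genes. That is probably a larger source of unevenness than transcription, but a GC-tolerant polymerase and few cycles should keep it modest.

So we can run the plan as proposed. We rinse the thalli in sterile seawater, dry the designated samples, fix, quench with about 125 mM glycine and grind in liquid nitrogen. We isolate chromatin cold with protease inhibitors, shear to roughly 200 to 500 bp and save some input. After capture and washing, we reverse cross-links overnight at 65°C, treat with RNase and proteinase K, purify and sequence paired ends. We trim, align to nuclear and organellar references together and mark duplicates. Then we judge nuclear mapping fraction, usable depth, breadth at onefold and tenfold, per-gene coverage and depth against GC content, using shallow input sequencing to measure enrichment. We should expect mostly nuclear reads covering nearly all mappable sequence and protein-coding genes in both fresh and dried samples.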